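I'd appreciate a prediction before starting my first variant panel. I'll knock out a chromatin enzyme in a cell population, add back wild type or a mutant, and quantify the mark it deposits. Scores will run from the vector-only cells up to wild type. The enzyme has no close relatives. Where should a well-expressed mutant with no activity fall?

It could fall at zero or below. Bulk EZH2-knockout K562 cells show more H3K27me3 by CUT&Tag with empty vector than with catalytically dead enzyme, which can turn inactive mutants negative and hide weak ones. Check for that in your system, even without a paralog.

Include a known catalytically dead rescue at matched expression, and keep your vector-only arm. If they agree, either can be zero. If vector-only reads higher, score normalized signals as 100 × (mutant − dead)/(wild type − dead), and list vector-only next to the mutants.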